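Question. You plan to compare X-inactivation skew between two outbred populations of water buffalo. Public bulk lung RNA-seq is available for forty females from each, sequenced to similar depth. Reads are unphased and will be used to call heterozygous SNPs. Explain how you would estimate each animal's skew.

Model answer. The comparison rests on a proxy, and a group can lead on a proxy merely by having more of something else that contributes to it. Untreated tumour spheroids take up more of a supposed stress dye than treated ones because they have more living tissue.

Here, general allelic imbalance would raise the X ratio, making the population with more affected samples seem more skewed. This unexplained imbalance occurs in some public cattle data, although in buffalo it is only a suspicion.

Since even a precise, X-wide imbalance cannot prove skew, I would filter reference bias, fit folded X ratios, and analyse two size-matched autosomes identically in every animal. After confirming an autosomal baseline of 0.50–0.60, I would reject samples with either estimate at 0.60 or above, and interpret only the remainder as cell fractions.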